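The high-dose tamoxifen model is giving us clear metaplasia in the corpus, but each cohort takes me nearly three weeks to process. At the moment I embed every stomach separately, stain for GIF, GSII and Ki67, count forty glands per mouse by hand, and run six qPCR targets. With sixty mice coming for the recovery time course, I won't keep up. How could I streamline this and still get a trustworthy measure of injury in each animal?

I'd put several stomachs in each block and replace hand counting with one automated measurement, since those steps probably take most of your time.

Pin each stomach flat, fix consistently, and cut a longitudinal strip from the same part of the greater curvature. Set five or six strips on edge in 2% agar before processing, with an asymmetric marker and a map. Sixty mice then become ten to twelve blocks. Mix time points within blocks so that staining variation can't mimic recovery.

Stain GIF, GSII and Ki67 together, scan at fixed settings, and analyse in QuPath, excluding the antral transition. Use GIF/GSII double-positive area per millimetre of mucosa as your main measure. The same images give total GIF area, which captures chief cell loss and return, and Ki67 counts. Add H+/K+-ATPase if you have a spare channel, because parietal cell loss is the most direct check on injury.

Validate this first on ten to twelve mice you've already counted, spanning normal to severe. If agreement is poor, count twenty well-oriented glands per mouse blind, after subsampling your old data to confirm that twenty is enough.

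Freeze a corpus piece from everyone, but limit qPCR to Gif and Wfdc2 plus a reference gene at key time points. You can always run the rest later.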